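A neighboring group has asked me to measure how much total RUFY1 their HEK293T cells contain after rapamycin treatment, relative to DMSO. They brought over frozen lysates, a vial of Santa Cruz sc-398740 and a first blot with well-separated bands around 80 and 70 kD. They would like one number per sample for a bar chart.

Each band's brightness comes from everything the antibody recognizes at that size, whether or not it is RUFY1. In HeLa, sc-398740 detects the long isoform at 80 kD, but its 70 kD band remains after knockdown and is considered non-specific. That evidence covers just one cell line, so I need to find out what happens in theirs.

Simply adding the bands risks diluting a rapamycin effect with unrelated signal. However, HEK293T cells make the two isoforms about equally, so the upper band alone would miss roughly half their RUFY1.

I will first blot HEK293T control lysate next to an efficient knockdown of all isoforms, using their vial. Any band that holds steady gets excluded, and a lower band that only partly follows the upper one may be a mixture. I can sum them only if both essentially disappear.

Otherwise, I will take the validated 80 kD signal, subtract clean background, and normalize to loading and then to the DMSO average. That chart must say "long isoform". For their total, I would need another antibody validated against both forms.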